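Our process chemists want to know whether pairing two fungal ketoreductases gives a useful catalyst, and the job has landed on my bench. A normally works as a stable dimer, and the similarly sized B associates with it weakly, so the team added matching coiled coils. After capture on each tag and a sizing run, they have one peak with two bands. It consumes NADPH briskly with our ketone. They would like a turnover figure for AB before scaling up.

I cannot yet credit that activity to AB. A prefers itself, and a purification like this can leave around one AA for every AB. Neither the sizing trace nor the presence of two bands would reveal it, yet AA could be doing all the work.

My priority is quantitative mass spectrometry on the assayed batch to obtain R, the moles of A per mole of B. Assuming just AA and AB, the share of AB is f = 2/(R + 1).

Next I will run pure AA with the same ketone, cofactor and buffer. With all rates expressed per dimer, k_AB = [k_obs − (1 − f) × k_AA]/f, and my error bars must include the uncertainty in f.

That assumes the dimers work independently. To check, I want a variant that loses self-pairing but keeps its partner, as EGFR keeps HER2 when its dimerization arm is replaced. I will have to find our own mutation and remeasure composition.

Meanwhile, the chemists get a rate for this batch, with AA's contribution marked as unknown.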